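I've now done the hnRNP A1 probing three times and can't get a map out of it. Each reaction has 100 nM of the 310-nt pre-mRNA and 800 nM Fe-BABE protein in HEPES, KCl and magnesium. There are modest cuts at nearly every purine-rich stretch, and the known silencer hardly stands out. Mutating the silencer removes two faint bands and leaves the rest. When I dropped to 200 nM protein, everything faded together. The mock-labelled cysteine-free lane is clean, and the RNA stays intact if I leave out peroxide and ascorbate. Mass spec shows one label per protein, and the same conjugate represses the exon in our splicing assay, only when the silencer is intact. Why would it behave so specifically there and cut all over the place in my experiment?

Most likely, your probing reaction lacks the competition that nuclear extract supplies. hnRNP A1 binds many short purine-rich motifs, and in the splicing assay other proteins and RNAs probably keep it off the weaker ones. In plain buffer, an eightfold excess can coat the transcript. Lowering the protein reduced occupancy everywhere without supplying that competition, and your controls argue against a faulty conjugate.

1. Probe in your splicing extract, starting at 9% (v/v) with 1 mM ATP and 20 mM creatine phosphate. Keep the conjugate high, at 0.9 and 1.2 µM, since it now has to compete. Bind for 30 to 45 minutes at 30 °C, then chill and cleave. The gain is uncertain for hnRNP A1, so compare with plain buffer, running the silencer mutant and cysteine-free control in both. Glycerol and DTT scavenge radicals, but at this dilution dialyse them out only if cleavage fails.
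2. Alongside, in plain buffer, keep 800 nM protein and titrate tRNA at 0, 0.01, 0.1 and 1 mg/mL, mixing it with the transcript before adding protein. Run wild type beside the silencer mutant, and choose the dose where the two silencer-dependent bands persist while the others fade.
3. If neither helps, try 150 to 250 mM KCl to weaken electrostatic binding. Cooperative coating may also contribute, which you can test with the UP1 fragment, since it lacks the glycine-rich tail. That maps the RRMs but won't necessarily represent the repressive complex, which may also need partner proteins.

Sites that survive competition and silencer mutation may be real binding sites that don't affect this exon, since repression also depends on position. Your useful map is the difference between wild type and mutant, and those two faint bands are probably its beginning.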